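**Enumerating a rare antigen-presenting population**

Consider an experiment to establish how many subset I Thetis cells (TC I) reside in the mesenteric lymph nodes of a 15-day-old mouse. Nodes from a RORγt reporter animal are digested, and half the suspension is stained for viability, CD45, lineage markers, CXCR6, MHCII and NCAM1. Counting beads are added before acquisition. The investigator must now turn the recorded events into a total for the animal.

The target here has the weakest RORγt expression of any Thetis subset. At this age and site, the customary reporter-positive gate overlooks almost half of TC I, and RORγt fate mapping leaves most of those overlooked cells unmarked. The total must therefore be gated independently of RORγt. Among live CD45+ singlets, count every lineage-negative, CXCR6−, MHCII-high, NCAM1+ event, whether or not the reporter is detectable. Multiply by the ratio of beads added to beads acquired, then divide by the fraction stained, here 0.5.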